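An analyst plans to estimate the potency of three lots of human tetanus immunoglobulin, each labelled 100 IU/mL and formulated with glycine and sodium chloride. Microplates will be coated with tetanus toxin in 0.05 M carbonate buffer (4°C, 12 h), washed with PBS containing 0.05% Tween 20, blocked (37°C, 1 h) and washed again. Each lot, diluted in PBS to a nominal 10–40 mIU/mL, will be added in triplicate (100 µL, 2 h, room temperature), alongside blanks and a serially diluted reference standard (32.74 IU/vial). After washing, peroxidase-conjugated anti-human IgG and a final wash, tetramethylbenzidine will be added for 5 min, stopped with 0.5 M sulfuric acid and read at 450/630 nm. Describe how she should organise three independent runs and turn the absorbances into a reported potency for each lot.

In this indirect ELISA, colour increases with the amount of specific IgG bound to the coated antigen, so potency is read against the reference curve. Excipients could matter only if enough remained to disturb binding. Reaching 10–40 mIU/mL takes a 2,500- to 10,000-fold dilution, leaving roughly 0.1 mM glycine or less and negligible added salt, so they will not bias the result.

She should perform three runs on separate days with fresh plates and independent dilutions. Each plate should carry blanks, the full standard series and all three lots in triplicate, for example at nominal 10, 20 and 40 mIU/mL. The standard's concentration is 32.74 IU divided by its reconstitution volume.

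She subtracts the 630 nm reading and the blank, checks replicate agreement, and fits a four-parameter logistic curve for each plate. In-range sample values are interpolated and multiplied by their dilution factors: 21 mIU/mL at 1:5,000 gives 105 IU/mL. After confirming that dilutions agree, she combines them into one potency per run. Each lot is reported as the geometric mean of its three runs, with a confidence interval, between-run variation and percentage of label.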